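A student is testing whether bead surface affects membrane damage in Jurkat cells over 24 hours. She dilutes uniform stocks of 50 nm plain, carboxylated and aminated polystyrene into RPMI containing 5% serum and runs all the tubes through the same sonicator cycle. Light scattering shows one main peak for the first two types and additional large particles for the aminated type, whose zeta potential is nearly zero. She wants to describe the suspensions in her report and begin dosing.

**1. Can she report that the medium aggregated the aminated beads?**

She cannot, because every sample was also sonicated. A cycle that works for plain and carboxylated beads can itself clump aminated beads in medium with serum. Low zeta potential does not settle the matter, since vortexed beads can be nearly neutral and still mostly single.

**2. What should she do before dosing?**

She should split fresh dilutions into vortex-only and sonicated portions and size them immediately with a medium blank. The effect is known from few conditions, so this direct check matters. If only sonication adds large peaks, she should abandon it for that bead. If both portions are poor, she should review medium, concentration and stock.

**3. Is it fair to prepare the types differently?**

Yes, provided the dispersions match, because unequal aggregation alters dose and can imitate a surface effect. Each type should get the mildest handling that consistently gives a bead-sized main peak, a polydispersity index near 0.2 or lower, and mostly single beads under electron microscopy. Aminated suspensions still deteriorate over hours, so she should make them fresh and recheck at 24 hours.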